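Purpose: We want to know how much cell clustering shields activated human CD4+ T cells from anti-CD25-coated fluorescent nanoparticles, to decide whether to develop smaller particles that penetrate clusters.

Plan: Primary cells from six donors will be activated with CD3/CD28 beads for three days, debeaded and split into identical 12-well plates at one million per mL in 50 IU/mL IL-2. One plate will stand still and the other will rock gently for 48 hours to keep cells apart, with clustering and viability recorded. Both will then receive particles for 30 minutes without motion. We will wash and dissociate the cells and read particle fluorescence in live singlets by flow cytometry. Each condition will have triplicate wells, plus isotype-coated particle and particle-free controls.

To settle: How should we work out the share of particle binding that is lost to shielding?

The tempting calculation is one minus the ratio of still to rocked fluorescence, but that assumes our two cultures would bind equally if every cell were exposed. After 48 hours apart, they may not. Separating cells gives particles access almost immediately, so keeping them apart for two days adds no further access while giving them time to change how much CD25 they carry.

That is a real risk for this target. Clustered T cells share IL-2 and contact signals that help sustain CD25, especially once the beads are gone. Our added IL-2 may initially saturate the high-affinity receptor, but a million activated cells per mL can draw it down, and it does not replace contact. If rocking lowers CD25, we would underestimate shielding and could even get a negative value, though results on whether gentle agitation lowers CD25 differ between labs.

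Our existing controls cannot catch this. Isotype particles measure nonspecific sticking, particle-free wells measure autofluorescence, and good viability says little about receptor number. We have already dealt with mixing during labelling by keeping both plates still, and with aggregates in the cytometer by reading dissociated singlets.

The 30 minute exposure also shapes the answer. Outer cells may approach saturation while particles are still working inward, so a longer incubation could shrink the apparent loss. Our figure will apply to this exposure and particle dose. Within that limit, we are confident that the fair reference is the same clustered culture, opened up just before labelling.

We will therefore drop the rocked plate from the calculation and divide each donor's still wells into two sets. We will leave one intact and gently pipette the other apart immediately before adding particles, keeping cell number, volume and dose equal. After identical washing and final dissociation, we will subtract each set's isotype signal and calculate the share lost as one minus intact over dispersed fluorescence. We will use arithmetic means, since these track total binding even when a few outer cells take most of it, and average the triplicates to give six donor estimates.

As precautions, we will check by microscopy that the dispersed cells stay apart for the 30 minutes, and stain particle-free wells from both sets with soluble anti-CD25 after dissociation to confirm that the extra pipetting left receptor levels alone.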